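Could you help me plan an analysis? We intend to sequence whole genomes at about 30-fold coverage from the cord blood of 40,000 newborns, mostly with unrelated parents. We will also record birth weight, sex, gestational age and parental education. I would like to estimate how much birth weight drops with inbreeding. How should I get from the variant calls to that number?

I would begin with F_ROH, the portion of each genome lying in runs of homozygosity above 1.5 Mb. The tempting shortcut is F_UNI, from PLINK's `--ibc`. With called human array genotypes, though, its slope is only about var(F_ROH)/var(F_UNI) times as large, and the shortfall is greatest when parents are mostly unrelated. That comparison has come out differently in different labs, and it isn't established for sequencing, so my plan includes checks.

1. Within each ancestry, keep autosomal SNPs with minor allele frequency of at least 5%. Exclude SNPs and babies missing over 3% of calls.
2. Validate run calling, since false heterozygous calls can split runs. You could genotype a subset on a dense array and compare the segments.
3. Divide each baby's summed run length in kilobases by 3,000,000.
4. Regress birth weight on this value, sex, gestational age and ten principal components, then add parental education to assess confounding.
5. Repeat with F_UNI, then with both. See whether the separate slopes follow the variance ratio and F_UNI becomes largely redundant in the joint fit.

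If the comparison conflicts or is too noisy, publish both slopes. With validated runs and no clear conflict, lead with F_ROH.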